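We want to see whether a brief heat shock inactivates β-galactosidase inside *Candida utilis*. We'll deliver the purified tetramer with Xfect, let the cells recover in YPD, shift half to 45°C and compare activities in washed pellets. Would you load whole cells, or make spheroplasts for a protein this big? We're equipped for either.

Your second route alters the cell substantially on the strength of a size estimate. Such estimates can be wrong about what gets in, and the alteration then follows you into every later measurement with nothing to show for it. Cells lacking walls rupture easily, and any enzyme spilled during heating would vanish from your pellets and be scored as inactivated.

Use whole cells. Xfect loads them with this enzyme about as effectively as it loads spheroplasts, though we can't yet say how it crosses the wall. For more signal, look to the buffer and the growth phase, where a gain of two- to threefold over the standard PBS method is available.

Take early-log cells from YPD before OD600 reaches 1, and wash them into salt-free 10 mM MES, pH 6.0, at 4 × 10⁷ per mL. Give them 4–5 µg of complexed enzyme for an hour, wash with PBS, and allow 30 minutes in YPD at 30°C before heating.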